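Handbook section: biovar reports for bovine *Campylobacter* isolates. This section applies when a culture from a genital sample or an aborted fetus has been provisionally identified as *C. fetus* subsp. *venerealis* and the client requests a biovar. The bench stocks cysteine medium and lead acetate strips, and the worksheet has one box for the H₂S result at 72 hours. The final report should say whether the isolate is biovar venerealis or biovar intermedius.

The single 72-hour box is the weak point of this worksheet. Around 20% of intermedius isolates look negative at that stage, so add a box for day five and another for PCR.

1. **Confirm the subspecies with both nahE and ISCfe1.** Subspecies *fetus* usually releases H₂S too, and ISCfe1 can occur in *C. hyointestinalis*. If the 2007 primers give an ISCfe1 negative in a nahE-positive isolate, retest with ISC2 primers, whose predicted coverage is wider. Glycine tolerance can misidentify either subspecies.

2. **Set up cysteine medium and a strip for five days at 37 °C under microaerobic conditions.** Seal the container and include uninoculated medium, because contamination can pass for a late reaction. Known strains of each biovar show that the run works.

3. **Inspect at 72 hours.** Enter black strips as intermedius and white strips as pending. Even a thriving culture can be slow to produce H₂S.

4. **Inspect again on day five.** This step matters most, because it recovers the majority of missed isolates. Late blackening also counts as intermedius.

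5. **Test remaining negatives by L-cysteine transporter PCR.** A few intermedius isolates will still be white. They yield 714 bp, whereas the partly deleted venerealis transporter yields 310 bp. For urgent cases, use this PCR instead of waiting.

6. **State the method and incubation time.** Readers need these to judge a negative. Without PCR, write "presumptive biovar venerealis". When PCR finds intermedius behind a white strip, give both results and follow PCR. Sequencing can check the transporter. Report the infection without waiting, as either biovar causes disease.

7. **Log paired strip and PCR results.** The five-day reading has only narrow support, and longer incubation and other media remain unvalidated. From your intermedius proportion p and miss rate m, calculate pm/(pm + 1 − p). Assuming no false positives, this is the share of negatives that are really intermedius.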